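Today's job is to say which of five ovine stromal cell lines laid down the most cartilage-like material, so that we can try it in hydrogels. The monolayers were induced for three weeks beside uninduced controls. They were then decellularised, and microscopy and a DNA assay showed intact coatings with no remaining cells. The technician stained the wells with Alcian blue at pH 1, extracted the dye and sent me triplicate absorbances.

Can I take these numbers at face value? Extracted dye flatters a poor line when the blue sits inside its cells, because the reading pools that with the matrix. These wells had their cells removed before staining, so the dye came from deposited material, and the ordinary calculation is right. I will subtract each line's mean control absorbance from its induced mean, rank the differences and treat gaps within replicate scatter as ties. The leader goes into hydrogels, where we will confirm that it makes cartilage.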